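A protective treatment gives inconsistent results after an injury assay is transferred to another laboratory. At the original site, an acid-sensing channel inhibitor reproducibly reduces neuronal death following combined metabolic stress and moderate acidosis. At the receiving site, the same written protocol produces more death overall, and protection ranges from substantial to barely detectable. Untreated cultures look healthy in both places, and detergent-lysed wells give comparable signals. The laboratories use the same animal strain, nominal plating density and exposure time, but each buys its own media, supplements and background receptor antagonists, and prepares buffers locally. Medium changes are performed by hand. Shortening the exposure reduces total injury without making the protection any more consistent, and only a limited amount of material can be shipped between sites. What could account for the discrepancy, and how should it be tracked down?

My best bet is that the receiving site has extra, variable excitotoxic injury that the inhibitor cannot prevent. Check these causes in order:

1. Glutamate carryover or receptor blockade may differ. Media, serum and rough washes all add glutamate, which can also potentiate ASIC1a. Receptor blockers do not prevent this and may raise glutamate during metabolic stress. Measure it in exposure fluid, and standardize washes and residual volume.
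2. The antagonists may not be equivalent, so compare catalog numbers. DL-AP5 has about half the potency of D-AP5 at NMDA receptors, and its L-isomer potentiates ASIC1a at about pH 6.6 to 7.2, which might add injury. Use 50 µM D-AP5 or 10 µM MK-801, plus 10 µM NBQX, identically at both sites.
3. The actual insult may differ. Measure pH in wells at the start and end, and match temperature, oxygen, residual glucose, calcium and magnesium.
4. The inhibitor may be losing activity. Share aliquots and, for PcTx1, include 0.1% BSA in all groups to limit adsorption.

Ship frozen inhibitor, antagonists and a little exposure buffer. On one culture preparation, cross original and local buffer with original and local drugs, each with and without inhibitor. Include wash-only and pH 7.4 metabolic stress controls, repeat on three preparations, and compare absolute reductions in death. Then swap individual components of whichever set restores protection, starting with AP5 if the isomers differ.

If neither does, compare medium changes by video and grow cultures in a shared supplement lot. Retitrate exposure time last.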